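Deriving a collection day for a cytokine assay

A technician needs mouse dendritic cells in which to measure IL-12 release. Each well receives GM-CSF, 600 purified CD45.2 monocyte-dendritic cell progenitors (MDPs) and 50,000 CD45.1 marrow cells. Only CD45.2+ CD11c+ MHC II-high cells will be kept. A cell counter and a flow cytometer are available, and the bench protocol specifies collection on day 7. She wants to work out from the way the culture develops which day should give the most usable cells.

Usable yield on any day equals live cells × donor fraction × dendritic cell fraction among donor cells. This number rises as donor progeny differentiate and falls once losses outpace production. Its maximum therefore depends on the donor progenitor's route. Granulocyte-monocyte progenitors take a slow route, yielding mainly CD32b-positive dendritic cells that peak after two weeks, and so require a three-week culture. Here the donors are MDPs, whose output peaks by about day 7, and the donor gate excludes all filler descendants. It follows that she should collect on day 7, as written.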